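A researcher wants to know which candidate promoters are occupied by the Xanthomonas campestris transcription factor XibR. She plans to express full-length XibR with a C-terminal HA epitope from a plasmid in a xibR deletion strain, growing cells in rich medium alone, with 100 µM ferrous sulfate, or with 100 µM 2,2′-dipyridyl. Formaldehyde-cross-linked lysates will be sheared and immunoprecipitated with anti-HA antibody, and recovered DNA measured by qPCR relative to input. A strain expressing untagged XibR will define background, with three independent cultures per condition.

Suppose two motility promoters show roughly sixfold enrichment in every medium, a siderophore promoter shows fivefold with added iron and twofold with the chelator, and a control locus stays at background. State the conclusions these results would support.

Epitope-tag ChIP works best on abundant, sequence-specific DNA-binding proteins that tolerate a tag, leave it accessible and cross-link efficiently. The first question is whether XibR-HA meets those conditions. A C-terminal tag could disturb DNA binding or oligomerization, but HA is only nine residues long, and such damage would usually weaken enrichment. Here the protein recovers selected promoters five- to sixfold while a control locus stays at background. To overturn that result, the tag would have to create new sequence preferences, which is unlikely. Complementation of the deletion phenotype would provide further reassurance.

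The method also assumes reasonably natural and comparable protein levels. Plasmid expression could increase occupancy of weak sites, so the magnitudes may differ from those in wild-type cells. Iron depletion could also alter XibR abundance or cross-linking, but a general loss large enough to turn fivefold into twofold should affect the motility promoters too. Their steady enrichment argues against that, although strong sites could be less sensitive to a fall in protein level.

The results would support XibR occupancy of both motility promoters in all three media, with no evident dependence on iron. They would also support iron-responsive occupancy of the siderophore promoter, with roughly 2.5-fold greater enrichment under added iron than under chelation. The remaining twofold signal suggests reduced binding, provided it is reproducibly above the untagged background. These conclusions apply to plasmid-expressed XibR in living cells, and do not establish whether it activates or represses these genes, or binds iron itself.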